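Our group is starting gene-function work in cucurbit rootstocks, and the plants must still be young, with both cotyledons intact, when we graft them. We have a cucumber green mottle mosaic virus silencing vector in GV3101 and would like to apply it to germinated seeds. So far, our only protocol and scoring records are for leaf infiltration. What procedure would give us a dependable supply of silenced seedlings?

The essential change from your leaf protocol is a thinner suspension. Prolonged seed contact tends to favour low densities, and retaining the familiar OD600 1.0 can lose well over half of your potential silenced plants.

Grow the strain under antibiotic selection for roughly 24 hours at 28°C. Transfer the cells into 10 mM MES, 10 mM MgCl2 and 100 µM acetosyringone, then dilute to 0.4 by a factor of stock OD600 ÷ 0.4. Give germinated seeds one day in this and plant them. Begin with no vacuum, wounds, surfactant or antioxidants, as you may need none.

Read true-leaf bleaching in phytoene desaturase controls after around two weeks for melon or three for bottle gourd. Establish knockdown strength separately by RT-qPCR on the tissue of interest at grafting age.

Evidence for one best density across cucurbits is lacking. For each cultivar, replicate equal-length soaks from 0.2 to 1.0 in steps of 0.2, with matching empty vectors to expose false bleaching. Track survival and standardise on the highest usable silenced yield per treated seed.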